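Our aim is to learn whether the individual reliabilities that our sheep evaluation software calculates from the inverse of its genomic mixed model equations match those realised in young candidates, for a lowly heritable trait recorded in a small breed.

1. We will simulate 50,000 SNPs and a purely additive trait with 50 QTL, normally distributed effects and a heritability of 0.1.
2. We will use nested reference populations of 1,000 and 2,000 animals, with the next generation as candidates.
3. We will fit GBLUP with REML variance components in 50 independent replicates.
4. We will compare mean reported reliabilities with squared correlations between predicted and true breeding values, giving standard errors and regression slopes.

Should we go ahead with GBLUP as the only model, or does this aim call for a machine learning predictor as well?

The reliabilities under test come from the inverse of the mixed model equations, so they belong to GBLUP itself. A machine learning predictor would produce different predictions with different errors. Whether it did better or worse, I would learn nothing further about whether the software reports its own uncertainty correctly.

The feature that gives me pause is the 50 QTL, since GBLUP treats genetic variance as spread across all the markers. A method that selects variables might exploit that sparsity. However, the prediction error variance of a linear predictor depends on the covariances being right, and does not require every locus to have an effect. In a small breed, long shared haplotypes should let 50,000 SNPs track relationships at the QTL well on average. I expect the sparse architecture mainly to add scatter between replicates, and any systematic mismatch would be a finding within the aim. The trait is also purely additive, so there are no interactions for a flexible learner to recover.

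A heritability of 0.1 with 1,000 records will make the REML estimates noisy, and the reported reliabilities will inherit that noise. That is part of how the software behaves in practice, though, and 50 independent replicates with standard errors should reveal any sizeable discrepancy. The nested populations will show whether it shrinks with more data. Nor am I worried about a noisy validation target, because the true breeding values are known and the candidates are outside the reference set.

One detail could mislead. Reported reliability usually refers to genetic variance in the base population, whereas a correlation among candidates removes their shared mean and uses only the variance within that generation. With few sires or strong selection, the two can differ even when the equations are right. The outline mentions no selection, so I expect a modest gap, but I would check it by comparing the reported prediction error variances with the actual squared errors, on the same genetic base, before blaming the software.

I am confident that you should go ahead with GBLUP as the only model.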